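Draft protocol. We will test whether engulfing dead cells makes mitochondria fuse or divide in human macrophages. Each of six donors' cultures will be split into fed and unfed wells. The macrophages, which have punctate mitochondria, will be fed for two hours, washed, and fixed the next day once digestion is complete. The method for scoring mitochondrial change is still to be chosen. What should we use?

Comments. Donor variation is the obvious concern, but splitting every culture gives each donor a matched control.

Be more careful about scoring very simple objects by shape, because unrelated events can generate the same figure. Beads along purified septin filaments look like protein domains, for instance, yet are probably lipid carried over from bacteria. Here, a budding dot could be taken for a short fused tubule. Both raise form factor, the usual index of departure from a circle, so you could report the opposite of what occurred.

With punctate controls, a rising form factor can accompany fragmentation, probably through budding. Whether feeding does this needs checking, so let size decide the direction.

1. Fix matched wells simultaneously for confocal and transmission electron microscopy.
2. Inspect high-scoring confocal objects for tubules, buds and clusters.
3. In electron micrographs, measure the greatest diameter of 100–150 profiles per condition, comparing distributions and donor means.
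4. Report longer profiles with continuous tubules as elongation, and smaller profiles as consistent with fragmentation.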